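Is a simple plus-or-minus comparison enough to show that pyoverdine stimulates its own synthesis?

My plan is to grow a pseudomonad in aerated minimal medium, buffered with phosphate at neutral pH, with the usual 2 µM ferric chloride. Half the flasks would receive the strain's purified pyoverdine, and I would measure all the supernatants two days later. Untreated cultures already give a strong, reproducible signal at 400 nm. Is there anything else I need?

Comparing treated and untreated flasks in ferric medium is the natural design, but its control is already induced by iron shortage. Extra pyoverdine makes iron accessible, so output can fall even when the molecule stimulates synthesis. The same treated culture could sit below a ferric control and far above a repressed one.

To get that repressed control, use 2 µM ferrous sulfate. It can work for the full two days in air without any chelator, although that doesn't mean the iron remains Fe(II).

Start with iron-free medium and add pyoverdine, covering zero and 1 to 10 µM. Follow with 2 mL/L of newly prepared, filtered 1 mM ferrous sulfate, so that the pigment catches the iron before it precipitates. Retain a ferric set. At harvest, divide A400 (1 cm) by 0.019 and deduct the dose to obtain micromolar net synthesis.

The evidence covers just one strain and medium, so make sure your ferrous control grows with barely any pigment, titrating iron if needed. Induction by 1 µM pyoverdine also argues against mere sequestration, as long as the remaining 1 µM iron represses alone.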